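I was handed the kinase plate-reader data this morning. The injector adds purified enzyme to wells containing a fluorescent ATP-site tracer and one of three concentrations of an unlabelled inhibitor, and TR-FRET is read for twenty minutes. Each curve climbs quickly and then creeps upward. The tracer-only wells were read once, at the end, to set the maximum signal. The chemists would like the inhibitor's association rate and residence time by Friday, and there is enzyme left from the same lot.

A quick fit could give the chemists too high an on-rate, because it would credit all the creep to departing inhibitor. If some kinase only slowly becomes able to bind, that creeps too. Should that conversion be slower than replacement, I would also overstate the residence time.

Nucleotide-free KRas can behave as though roughly a quarter starts out unable to bind. That is an inference from fitting, and I don't know whether it applies to this kinase. My endpoint wells can't tell me, since such protein binds eventually.

So I first need tracer-only wells from this lot, followed for all twenty minutes. I'll fit them to one-step binding and look for a leftover slow rise. If there is none, two binding reactions will do.

Otherwise I'll add N ⇌ R, where only R binds, with forward rate ka and reverse rate kb, starting with the fraction ka/(ka + kb) as R. Then I'll fit every curve numerically with shared constants, taking signal as offset + scale × bound tracer. I'll quote kon and 1/koff only when one parameter set also describes the tracer-only wells.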